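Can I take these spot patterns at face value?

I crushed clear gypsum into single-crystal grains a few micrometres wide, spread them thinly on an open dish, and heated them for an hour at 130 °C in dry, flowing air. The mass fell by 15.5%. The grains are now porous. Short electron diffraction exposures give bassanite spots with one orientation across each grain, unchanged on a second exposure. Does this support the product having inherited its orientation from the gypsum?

The usual approach is to read local alignment as evidence of inheritance, and its weakness is that the region examined may not represent the whole specimen. That becomes serious when gypsum is heated as millimetre-sized pieces. Their surfaces align while their interiors become essentially random, probably because retained water dissolves and reprecipitates the solid.

Your grains, however, were already a few micrometres wide when they entered the oven, and they lay in dry, moving air. Water had a short way out, so the ordinary reading is right. One bassanite orientation throughout a porous grain that began as one crystal supports inheritance, also called topotaxy.

Your other observations agree. Conversion is about 15.5/15.7, or 99%, and stable patterns that index as bassanite give no sign of beam damage.

Go ahead and report the indexed patterns with the grain size and heating conditions. You would need to index the parent as well only if you wanted to establish exactly which gypsum direction becomes which bassanite direction.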